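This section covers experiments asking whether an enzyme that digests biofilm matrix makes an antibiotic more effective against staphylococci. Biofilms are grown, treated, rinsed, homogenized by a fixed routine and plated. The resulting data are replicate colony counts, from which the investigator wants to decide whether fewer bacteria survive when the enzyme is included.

1. Include vehicle (V), enzyme-only (E), antibiotic-only (A) and combination (C) groups. Enzymes can split aggregates that withstand homogenization, giving more colonies per survivor, so C versus A alone can understate killing.
2. Count each species separately, including fluids and rinses, because detached cells may be alive.
3. Calculate E − V from mean log10 counts. A rise suggests dispersal, but no rise does not exclude it.
4. Estimate (C − A) − (E − V) with its confidence interval. Negative values support enhancement, provided dispersal acts similarly with and without antibiotic.
5. Image clusters and matrix loss at three depths, since enzyme effects vary through the film.
6. Always inspect the plated homogenates, because their clumping determines the bias. If it differs, remove the antibiotic and briefly digest half of every sample until counts plateau and particle sizes match. This procedure needs local validation, so confirm that it spares a dispersed culture.
7. Interpret equal counts as no detectable extra killing only at matched dispersion. Otherwise, masking remains possible but unproven.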